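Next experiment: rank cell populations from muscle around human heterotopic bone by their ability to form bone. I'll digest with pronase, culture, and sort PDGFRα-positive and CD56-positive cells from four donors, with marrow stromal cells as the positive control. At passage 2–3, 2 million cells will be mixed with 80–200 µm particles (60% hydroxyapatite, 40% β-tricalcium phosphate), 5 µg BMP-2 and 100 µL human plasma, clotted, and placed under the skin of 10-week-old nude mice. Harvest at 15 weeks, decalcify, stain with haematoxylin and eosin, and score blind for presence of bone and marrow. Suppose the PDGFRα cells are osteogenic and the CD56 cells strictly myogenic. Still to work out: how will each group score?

A wrong ranking could arise even with excellent bone in the marrow stromal control, because that control shows only that bone can form. Haematoxylin and eosin cannot establish whether human or mouse cells made it, so the question is whether anything else in the implant induces host bone.

The ceramic and plasma are one candidate. Some calcium phosphates are osteoinductive, particularly in the muscle of large animals, but under mouse skin such particles usually yield fibrous tissue with little or no bone. Alone, they are unlikely to erase the difference between groups.

BMP-2 is a much larger influence. Five micrograms on a calcium phosphate carrier is ordinarily enough to recruit mouse progenitors and produce an ossicle without any implanted cells. Fifteen weeks allows ample time for bone and marrow to develop. Osteogenic human cells might increase the amount, but a present-or-absent score would already be at its ceiling.

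All three groups should therefore score positive for bone and marrow in most or all implants, including the strictly myogenic CD56 group, which would wrongly appear osteogenic. No useful ranking would result. The remedy is to omit BMP-2, or use a dose shown not to induce bone alone, and include cell-free implants of otherwise identical composition. Bone area should be measured, and its origin checked by human-specific lamin A/C staining or Alu hybridisation in embedded osteocytes. Human bone would then be expected from PDGFRα and marrow stromal cells, but not from CD56 cells.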